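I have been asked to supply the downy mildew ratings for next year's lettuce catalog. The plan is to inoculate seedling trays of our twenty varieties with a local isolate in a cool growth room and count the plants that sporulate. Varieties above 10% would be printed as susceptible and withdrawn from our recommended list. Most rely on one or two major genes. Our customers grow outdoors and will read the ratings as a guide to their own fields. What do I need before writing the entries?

The natural first move is to check the control trays and copy each result into the catalog. But that turns an indoor threshold into a promise about fields. In wheat common bunt, some genes fail a greenhouse cutoff yet pass outdoors against the same spores, while the controls look right and overall scores correlate well. Lettuce may or may not behave that way, so I need to check our assay.

I will put the varieties and a susceptible control in both trays and local plots for one season, with one inoculum batch, similar plant numbers and the same 10% rule. Once the control is well diseased in both places, I will compare the two verdicts for every variety. A correlation could hide the very entries I would misprint.

Where the verdicts match, I can write the rating and continue using trays. For a variety that fails only as a tray seedling, holding judgment seems wiser than withdrawing it. I will leave it on sale, mark its rating as pending, and plant it out again next season.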